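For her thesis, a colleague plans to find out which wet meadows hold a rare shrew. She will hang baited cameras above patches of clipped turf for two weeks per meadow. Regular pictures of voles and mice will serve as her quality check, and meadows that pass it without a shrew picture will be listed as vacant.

Vole pictures cannot tell her how detectable the shrew is. Cameras can record neighbouring species well and still largely miss a resident, as happens with Julia Creek dunnarts.

Could this shrew slip past too? My guess is that it will in some meadows, though camera performance varies from one research group to another. She should rotate cameras and live traps through a known shrew meadow, keeping bait equally fresh, and calculate shrew detections per working night for each. She should then adopt the better device and let its rate set the survey's length.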